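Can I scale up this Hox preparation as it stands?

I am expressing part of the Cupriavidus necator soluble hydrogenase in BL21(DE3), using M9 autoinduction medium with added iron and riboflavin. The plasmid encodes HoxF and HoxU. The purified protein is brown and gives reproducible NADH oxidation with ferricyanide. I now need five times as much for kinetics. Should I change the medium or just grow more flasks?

Your plasmid encodes only the diaphorase module, which contains flavin and iron-sulfur clusters. The nickel site belongs to HoxH, which you aren't making.

Nickel supply matters when BL21, a poor importer, must mature a complete [NiFe] active site. Reported optima conflict, so anyone doing that should test 1 through at least 100 µM in their own strain. Your protein has no such site to fill.

Grow more flasks with the same medium, fill volume and harvest time, and confirm that ferricyanide activity per milligram matches your earlier material before pooling.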